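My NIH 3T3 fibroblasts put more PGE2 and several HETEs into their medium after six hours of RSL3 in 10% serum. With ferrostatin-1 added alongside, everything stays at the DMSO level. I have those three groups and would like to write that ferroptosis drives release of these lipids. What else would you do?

Each concentration reflects what serum supplied, plus what cells made, minus what they consumed. Ferrostatin-1 can reduce normal prostaglandin production, hiding a persisting RSL3 effect, while death reduces consumption.

Repeat with ferrostatin-only and cell-free wells alongside. Compare RSL3/DMSO with co-treatment/ferrostatin-only, testing the two-way ANOVA interaction on log concentrations. Dependence is supported if the latter ratio is near one and clearly smaller. Call a lipid released only when RSL3 exceeds both DMSO and cell-free wells.

Meanwhile, report that co-treatment kept levels at baseline, and that basal suppression and lost consumption were not excluded.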